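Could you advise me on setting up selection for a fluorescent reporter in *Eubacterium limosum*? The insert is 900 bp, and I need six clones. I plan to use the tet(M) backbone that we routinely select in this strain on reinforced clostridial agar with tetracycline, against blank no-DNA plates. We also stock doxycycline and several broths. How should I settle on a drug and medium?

Choosing conditions for a marker can go wrong when a single test is allowed to speak for the gene. A failure with one drug on one medium gets read as failure everywhere. In your species, for instance, ampR looks useless on ampicillin agar, yet protects in broth and on carbenicillin plates at about 15–25 µg/ml. That is why related drugs and broth should be tried before a marker is rejected.

But that mistake needs a failure to start from, and your backbone already selects cleanly in the same strain. Screening doxycycline or the broths would have nothing to rescue. Plate on your usual agar at your usual tetracycline dose, include the no-DNA control as always, and confirm the insert in your six clones.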